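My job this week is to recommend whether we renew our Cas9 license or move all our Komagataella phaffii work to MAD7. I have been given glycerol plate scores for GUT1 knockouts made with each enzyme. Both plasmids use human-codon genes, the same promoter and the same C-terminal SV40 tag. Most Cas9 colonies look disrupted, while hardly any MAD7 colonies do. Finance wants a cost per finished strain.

I cannot cost MAD7 fairly from this plasmid. Its SV40 nuclear localization signal suits Cas9, but substituting the yeast's Set7 signal can improve MAD7 editing tenfold or more. I will cross the two C-terminal signals with several human-codon genes, keep one GUT1 guide, score 40–70 random colonies each, and record yields. Recoding for the host is no shortcut, since it can wipe out editing and reduce transformants. The evidence for Set7 is narrow, so I will base costs on the winner's performance at our own targets, where Cas9 may still come out ahead.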